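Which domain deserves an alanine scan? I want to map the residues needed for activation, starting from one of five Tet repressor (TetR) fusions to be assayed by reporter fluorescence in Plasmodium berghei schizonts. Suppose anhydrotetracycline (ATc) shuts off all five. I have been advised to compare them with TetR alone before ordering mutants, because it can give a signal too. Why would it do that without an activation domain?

Operator-bound TetR probably drives the reporter itself, though that has not been tested directly and the mechanism is unknown. It is not operator-independent promoter leak. In these schizonts, TetR alone can give about as much signal as a repressible fusion, and ATc releases the whole protein, so you could end up scanning a domain that adds nothing. Build a single-copy TetR-only line with the same locus, promoter and reporter as your fusions. Compare untreated means across three independent experiments, and order mutants only for a domain that significantly exceeds that line.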